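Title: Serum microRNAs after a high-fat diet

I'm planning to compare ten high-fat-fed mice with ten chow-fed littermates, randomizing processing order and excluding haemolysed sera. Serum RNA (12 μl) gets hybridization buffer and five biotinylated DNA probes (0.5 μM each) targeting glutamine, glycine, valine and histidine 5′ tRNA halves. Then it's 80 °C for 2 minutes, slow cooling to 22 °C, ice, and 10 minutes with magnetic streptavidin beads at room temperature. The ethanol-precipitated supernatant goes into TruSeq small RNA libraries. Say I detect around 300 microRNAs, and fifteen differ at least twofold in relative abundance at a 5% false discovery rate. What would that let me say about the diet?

Let's imagine the fifteen hits misled us despite clean sera and randomized processing. Neither precaution sees what the beads remove, and slow cooling with excess probe could capture a partly complementary microRNA. But with probe in great excess, each sequence should lose about the same fraction in both groups. We might miss a microRNA that way, but we're unlikely to create a twofold difference.

Could diet change the tRNA halves enough to overwhelm depletion? We have several picomoles of each probe against, roughly, a picomole or less of target, so probably not. Leftover halves would mainly cost us depth, provided we normalize within the microRNA counts.

Going back further, clotting releases platelet microRNAs, which a haemolysis check cannot see. Diet could affect that release, particularly if our hits cluster among platelet-rich species such as miR-223. That would still be a real serum difference, though it limits what we can say about its source.

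So we could conclude that high-fat feeding changes the relative abundance of about fifteen of the 300 detected serum microRNAs, by an estimated twofold or more, with perhaps one false discovery. We wouldn't have established absolute concentrations, tissue of origin, or whether dietary fat itself or the resulting obesity is responsible.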